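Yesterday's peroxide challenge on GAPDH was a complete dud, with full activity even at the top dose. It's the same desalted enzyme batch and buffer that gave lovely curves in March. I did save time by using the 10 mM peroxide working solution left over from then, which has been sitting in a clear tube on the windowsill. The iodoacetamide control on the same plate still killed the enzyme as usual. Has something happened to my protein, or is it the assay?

It is almost certainly the old peroxide. A dilute solution kept since March in a clear tube on a windowsill can lose most or all of its strength, because light, warmth and trace metals all speed decomposition. Your enzyme is active and iodoacetamide still kills it, so the catalytic cysteine is reactive and the assay can report inhibition.

Make a new working solution from refrigerated stock and check its absorbance at 240 nm against water, using a quartz or UV-transparent cuvette. With an extinction coefficient of 43.6 per molar per centimetre, 10 mM should read about 0.44 in a 1 cm path. A 30% stock is roughly 9.8 M, so a thousandfold dilution gets you close. Read the old tube too, or use a peroxide test strip, which is less easily fooled by anything leached from the plastic. That should settle it in five minutes.

Then repeat the March dose series with the same enzyme concentration and incubation time, keeping the untreated and iodoacetamide controls. One extra well with the old solution at the top dose will give you a direct comparison. I would expect your curve to come straight back.

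If the fresh dilution also reads low, replace the stock bottle. Only if verified peroxide still does nothing would I look for something consuming it or reversing the oxidation, such as DTT or pyruvate added to the mix. In that case, incubate peroxide in the complete challenge mixture and check with a strip that it survives.

From now on, dilute it on the day in clean water, keep it on ice in the dark and discard what is left. There is no reason to make new enzyme.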